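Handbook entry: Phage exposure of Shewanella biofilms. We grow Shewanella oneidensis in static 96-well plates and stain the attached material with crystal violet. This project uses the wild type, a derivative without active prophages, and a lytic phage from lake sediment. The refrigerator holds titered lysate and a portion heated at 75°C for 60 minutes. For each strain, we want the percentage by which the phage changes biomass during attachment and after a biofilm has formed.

1. Make wells given plain medium your baseline. Heat-inactivated stock can increase biofilm on its own, so dividing by it can hide stimulation and exaggerate removal. If it raised staining by a quarter, a live stock that did nothing would seem to remove 20%.

2. Seed each well with 200 µL of culture at an OD600 of 0.15. For every strain and addition time, assign wells to receive 10 µL of live stock (P, about 10^6 PFU), identically diluted heated stock (H), or medium (U). Equal volumes keep dilution the same.

3. For formation, dose separate wells at 0, 3, and 6 hours and stain at 24 hours, because stimulation can fade with later addition. For removal, dose 24-hour biofilms and stain at intervals over another 24 hours, because substantial loss may take a full day.

4. Read OD600 before staining, since suspended cells can decline while attached biomass rises.

5. From blank-corrected means within each independent experiment, report 100 × (P − U) / U and 100 × (H − U) / U. This gives the heated stock its own result.

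6. Calculate H/U, the factor by which a heated baseline would divide your fold change. The baselines are interchangeable only when it is near one. The evidence is narrow and other labs' results are mixed, so check each strain.

7. Use P against H only to ask whether heating changes the stock's effect. It does not isolate infection, because the two stocks may not share a background effect. P against U covers the whole preparation, so add purified phage or phage-free lysate to distinguish particles from debris.

8. Follow up unexpected increases with the OD600 readings and microscopy for dead cells and extracellular DNA. These may promote attachment, so darker wells need not mean that infection failed.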